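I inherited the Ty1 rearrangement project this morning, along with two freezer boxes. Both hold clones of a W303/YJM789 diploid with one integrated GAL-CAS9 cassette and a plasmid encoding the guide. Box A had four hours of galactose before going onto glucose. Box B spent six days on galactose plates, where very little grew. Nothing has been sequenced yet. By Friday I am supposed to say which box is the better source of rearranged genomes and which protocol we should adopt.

Survivors of days of cutting have usually lost CAS9, yet carry about as many alterations as briefly induced cells. The likely reason is that the breaks themselves remove the cassette, through loss of heterozygosity or of a chromosome, and the genome then settles.

So I shouldn't favor B for its longer exposure, or bin it when the CAS9 PCRs come back blank. Spontaneous loss rates would mislead me about who survived. My working guess for either box is three alterations per clone, not counting aneuploidy, with about half being rearrangements.

I'll cure the guide plasmid first, since expression leaks on glucose. Then I'll genotype the cassette and sequence a handful from each box, negatives included. Whatever removed CAS9 gets its own column because it was selected. Paired terminal losses and gains count once, pending long reads.

That pilot matters, since my guess has little evidence behind it. Unless it surprises me, I'll recommend using both boxes and adopting the four-hour protocol. Six days would take around a thousandfold more cells for similar clones.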